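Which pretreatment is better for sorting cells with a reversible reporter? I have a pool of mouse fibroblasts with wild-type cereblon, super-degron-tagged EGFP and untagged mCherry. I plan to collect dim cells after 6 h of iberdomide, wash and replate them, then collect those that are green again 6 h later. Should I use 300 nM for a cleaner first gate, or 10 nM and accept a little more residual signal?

Your two selections make opposite demands on one treatment: the first rewards its strength, and the second needs it to be over. Near the top of a dose-response curve, extra compound barely improves the response but may extend it beyond removal. Carryover inside cells is one possible reason.

In your scheme, 300 nM would slightly sharpen the dim gate while holding good cells down at the bright gate. You could discard them as irreversible when the fault lay with the pretreatment.

Take 10 nM. In mouse cells, the iberdomide dose determines whether tagged EGFP stays up after washout. At 0.1–1 μM it rises at 3 h and drops again by 6 h, just when you would sort, and washing twice doesn't rescue it. At 10 nM, depletion is almost as quick, even with wild-type cereblon, and around 70% of baseline returns by 3 h and lasts through 24 h.

Before booking the sorter, take an aliquot through treatment and read it at 0, 3, 6 and 24 h after washing, against washed vehicle cells. Draw the second gate around that partial recovery, and reduce the dose if the signal slips at 6 h.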